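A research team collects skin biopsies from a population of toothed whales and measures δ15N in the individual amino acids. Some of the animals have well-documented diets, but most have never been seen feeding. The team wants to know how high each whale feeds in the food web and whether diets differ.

**How do these values arise?**
Feeding enriches some amino acids in 15N more than phenylalanine. In whales, the customary glutamic acid–phenylalanine gap widens less than assumed, understating trophic position (TP).

**What should the team calculate?**
Use proline: TP = 1 + (Pro − Phe − 3.1)/4.5. Although plausible in Norwegian killer whale skin, it performs unevenly across labs and can misrank species. First check your species and tissue against known diets, then compare only within one population and tissue.

**What reveals modest dietary differences?**
Try clustering multi-amino-acid profiles. Threonine is not a dependable fallback.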